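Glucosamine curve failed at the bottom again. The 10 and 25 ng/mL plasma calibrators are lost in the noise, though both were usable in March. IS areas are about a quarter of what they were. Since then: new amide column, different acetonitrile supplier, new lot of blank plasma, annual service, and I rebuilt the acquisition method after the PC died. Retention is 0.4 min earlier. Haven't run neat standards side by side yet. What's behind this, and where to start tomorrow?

My first suspect is the rebuilt acquisition method. The IS has dropped too, so this is a general loss of response, and source settings could easily have reverted to defaults. Next is suppression, from either the new plasma or the new column moving glucosamine into a salt zone. The service and the acetonitrile come after those. MS settings can't explain the earlier retention, but the column or a mistyped gradient could.

Before injecting anything tomorrow, I'll find a March data file or report, since these often store the method. I need to compare temperatures, gases, spray and cone voltages, collision energy, transitions, resolution, dwell times, injection volume, LC flow and gradient. I'll also check whether the probe moved during the service.

Then I'll run a fresh neat standard with IS, alongside the same concentration spiked after extraction into new and old plasma (or another lot), plus a normally extracted calibrator. A neat response well below March's points to the method, instrument or solvent. A good neat response with weak post-extraction spikes means suppression: the plasma if only the new lot suffers, probably the chromatography if both do. If only the extracted calibrator is low, it's recovery.

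If the neat standard is weak, I'll tee glucosamine into the mobile phase at working flow and retune. It loses water easily, so a strong 162 relative to 180 calls for less cone voltage or heat, while 202 or 221 suggests sodium or acetonitrile adducts. If 221 dominates, I'll try more drying and less nebulizing gas or LC flow, since high flows can favor that adduct on an unheated probe. Failing that, I could test it as the precursor, with the matching IS adduct and revalidation. If tuning doesn't restore the response, I'll try the old supplier's acetonitrile and run the instrument performance check, calling the engineer back if that fails.

If it's suppression, I'll locate the dip by post-column infusion, condition the column thoroughly, and try 2 to 3% more acetonitrile to move the peak clear. Cation exchange cleanup is the fallback.

Study samples wait until six replicates at 10 ng/mL meet 20% for accuracy and precision. Then the method gets backed up off that PC.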